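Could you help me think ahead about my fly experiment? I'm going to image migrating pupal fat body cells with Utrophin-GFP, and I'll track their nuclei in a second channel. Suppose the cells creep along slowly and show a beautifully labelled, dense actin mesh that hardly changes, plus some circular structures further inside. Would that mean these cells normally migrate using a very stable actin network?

You couldn't conclude that. Utrophin-GFP can itself produce the slowing, the stable mesh and the circles in these cells, however good the labelling. Stabilization might cause the slowing, but that is unproven.

Repeat with LifeAct-GFP, which can label them with no detectable speed change. Avoid GMA-GFP, which can also alter speed. Unless your LifeAct line is already validated here, compare per-pupa nuclear speeds with reporter-free siblings. Also stain fixed, reporter-free tissue with phalloidin to look for the mesh and circles. Describe as normal only what holds up without Utrophin-GFP.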